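When a female rodent mates with two males and you recover a plug in two pieces, it is tempting to assign one piece to each male. But in bank voles, when a mixed plug splits, the piece nearest the cervix contains both males' protein, and the rear piece contains only the second male's. Assigning by position therefore credits the first male with some of his rival's material. Mixing happens because first-male material stays in the female through the second ejaculation. The deposits probably bind together and later break somewhere other than their boundary. Alternatively, second-male protein may only coat or seep into the first plug, making the mass error small. Intact plugs can also be mixed, so any experiment that assigns plug mass to individual males after a double mating is at risk.

1. Exclude confirmed mixed plugs from analyses of individual plug mass, report their number, and keep them for analyses of plug retention. This and the next two steps are workable, though not known to outperform other methods.
2. Males with heavier seminal vesicles make heavier plugs, so use gland mass as an index of plug size after confirming that relationship in your animals. To weigh plugs of known origin, use single matings after at least seven days' rest. Neither measure recovers a male's contribution to a mixed plug.
3. To establish origin, feed one male a diet with half its lysine carbon-13 labelled for at least 40 days, and his rival a matched unlabelled diet. Confirm full labelling in single matings. Digest both ends of each plug or piece with trypsin, and measure the heavy (H) and light (L) signals of an abundant single-lysine plug peptide by mass spectrometry. The labelled male's share is H / [0.5(H + L)]. Cross-check other peptides. This gives his share of the sampled protein, not of the whole plug's mass.
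4. If your males are unlabelled, run your analysis with split plugs assigned by position and again with them excluded. Exclusion by appearance is unproven and misses intact mixed plugs, but try it first, reporting the exclusions and marking retention as unconfirmed. If the two analyses disagree, use single matings or labelling.

With one ejaculation per male, back-to-back matings and immediate recovery, roughly a quarter of plugs in this species are mixed, and the rest contain only second-male material. Other rodents and schedules may differ, so check origin there before trusting position. If a plug comes from a single mating or is confirmed to be one male's, weigh it and assign it directly. If it is mixed, record both males' plug masses as missing and estimate their plug sizes separately.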